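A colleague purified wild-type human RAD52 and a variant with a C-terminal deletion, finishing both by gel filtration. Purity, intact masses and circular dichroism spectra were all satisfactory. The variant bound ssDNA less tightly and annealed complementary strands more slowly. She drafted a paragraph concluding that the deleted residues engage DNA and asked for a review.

The conclusion is premature. RAD52 can form open and closed rings, which her quality checks cannot distinguish. C-terminal deletions can favor closed rings, which may bind ssDNA roughly tenfold more weakly and lack RPA stimulation. Findings vary between labs, so she should examine both preparations on Resource S at pH 7.0 with a 0.2–0.6 M NaCl gradient. Open rings elute first, which she should confirm by electron microscopy. She should then repeat the assays, open against open. A vanishing defect implicates ring opening, while a surviving one suggests an additional role.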